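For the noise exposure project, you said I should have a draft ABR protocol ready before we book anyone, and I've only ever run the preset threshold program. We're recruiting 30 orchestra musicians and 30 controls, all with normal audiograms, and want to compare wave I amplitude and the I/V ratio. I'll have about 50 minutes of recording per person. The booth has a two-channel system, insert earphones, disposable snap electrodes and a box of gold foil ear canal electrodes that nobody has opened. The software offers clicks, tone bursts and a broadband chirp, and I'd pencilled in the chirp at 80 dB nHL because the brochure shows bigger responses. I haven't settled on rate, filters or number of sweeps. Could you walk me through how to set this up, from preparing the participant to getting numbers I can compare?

I'd swap the chirp for a 100 microsecond click and open the gold foil electrodes. The brochure's advantage is mainly for wave V, especially at lower levels. A loud chirp, particularly one rich in low frequencies, can shrink the response from the cochlear base, so wave I may gain little and the I/V ratio shifts. Loud clicks and canal electrodes suit wave I well.

Ask everyone to avoid loud sound, including rehearsals, for at least 16 hours beforehand. Do otoscopy and tympanometry, then gently clean the canal entrance and insert the lightly gelled foil tip fully. Put the non-inverting electrode on the high forehead and ground on the low forehead. Reference one channel to the test ear's canal and the other to its mastoid as a backup, moving them when you change ears. Aim for impedances below 5 kilohms and within 2 of each other, then recline the participant and encourage sleep.

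Use calibrated clicks at 80 and 90 dB nHL, comfort permitting, with alternating polarity at 11.1 per second. Filter at 100 to 3000 Hz with the notch off, record 12 ms plus a short prestimulus baseline, and reject sweeps beyond about 25 microvolts. Collect two runs of 2,000 accepted sweeps per level and ear. That takes 24 minutes, leaving time for rejections and repeats. Include one run with the tube clamped to rule out stimulus artefact.

Average the two runs and measure waves I and V from peak to following trough, at roughly 1.6 and 5.6 ms after correcting for tube delay. Score blind to group, and take the ratio within one channel, since the montage changes it. Choose the primary measure in advance, such as canal wave I at 90 dB nHL averaged across ears. Match groups for age and sex, and collect noise histories and, if possible, extended high-frequency thresholds. With 30 per group, you can reliably detect only fairly large differences, about 0.75 standard deviations.

Before booking, test three colleagues twice. If wave I doesn't replicate, work on relaxation and double the sweeps at a single level.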